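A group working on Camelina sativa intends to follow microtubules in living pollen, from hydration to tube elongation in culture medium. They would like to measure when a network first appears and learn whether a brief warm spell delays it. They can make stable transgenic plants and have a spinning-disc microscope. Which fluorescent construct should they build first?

Start with LAT52::mCherry-MBD, in which mCherry precedes the MAP4 microtubule-binding domain, and validate it in Camelina. The procedure follows from how the images arise.

1. A camera records the position of the fluorescent protein. A microtubule is visible only if the label along it stands out from the surrounding cytoplasm. An even glow can therefore mean either that there is no network or that the reporter doesn't show it.
2. Separating those possibilities requires an independent view. Stain fixed wild-type grains and tubes with anti-β-tubulin to establish what a live reporter should reveal.
3. The best first candidate is one that matches such staining in a relative. In Arabidopsis Col-0 pollen in vitro, MBD roughly does so in hydrated grains and tubes. Tagged tubulins stay largely diffuse in those grains, even as native-promoter pollen isoforms in their own mutants, and mCherry-EB1 fusions fail at both stages.
4. That ranking is unproven in Camelina, and results differ between labs even for Arabidopsis. Raise two or three MBD lines and image them beside any markers already available. Begin with grains hydrated for 10 to 30 minutes and tubes grown for 2 hours. Dry grains are a poor test, since MBD is diffuse in them in Arabidopsis.
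5. A bright strand made of microtubules should be lost when they depolymerise. Apply 1.5 μM oryzalin for 15 minutes, and require strands to disappear while those in a DMSO control persist.
6. The timing is useful only if labelled pollen behaves normally. Compare germination, tube growth rate, fertility and immunostaining with wild type. A moderately fluorescent homozygous line works in Arabidopsis, which makes it a reasonable first pick here.

Build the MBD construct first, and run the warming experiment on a line that passes these checks in both grains and tubes.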